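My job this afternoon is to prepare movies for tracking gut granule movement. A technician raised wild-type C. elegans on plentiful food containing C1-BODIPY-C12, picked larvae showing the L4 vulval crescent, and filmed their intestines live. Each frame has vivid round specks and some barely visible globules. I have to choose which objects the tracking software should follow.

I should track the vivid specks as gut granules, as usual. That choice would mislead me in newly formed daf-2 dauers, where bright objects are mostly lipid droplets and I would check for their persistence in a granule-free glo-4 background. The vulval crescent tells me these are L4 larvae, in which granules take up the label strongly and droplets only weakly. I will set one detection threshold above the faint globules, link the specks between frames, inspect several tracks, and record the stage and dye with the results.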